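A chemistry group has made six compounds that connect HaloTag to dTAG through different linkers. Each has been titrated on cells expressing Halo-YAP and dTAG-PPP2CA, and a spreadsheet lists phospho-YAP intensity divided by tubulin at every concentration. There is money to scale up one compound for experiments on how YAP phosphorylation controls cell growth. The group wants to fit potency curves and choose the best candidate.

Rank the compounds on phospho-YAP divided by total tagged YAP, and only after showing that the decrease needs active phosphatase.

The reason follows from what makes a band. Relative to vehicle, the spreadsheet value is S = a × p, where a is the remaining protein and p is its relative phosphorylation. Chloroalkane bridges can reduce a as the dose rises while leaving p near one. A smooth curve fitted to S could therefore select the strongest depleter.

Reblot to obtain a, the complete Halo-YAP signal over tubulin, normalised to vehicle. Then calculate p = S/a. Collect both quantities in lines matched for active PPP2CA, inactive H118Q, and dTAG alone. Fit p only for compounds that lower it specifically in the active line. Loss of a in all three is compound-driven depletion.

If none qualifies, postpone scale-up and test bromoTAG-YAP with non-covalent BDPIC. For TFEB, that change of system gives rapid dephosphorylation where Halo bridges give fading. Whether YAP behaves similarly has to be settled with these same three lines.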